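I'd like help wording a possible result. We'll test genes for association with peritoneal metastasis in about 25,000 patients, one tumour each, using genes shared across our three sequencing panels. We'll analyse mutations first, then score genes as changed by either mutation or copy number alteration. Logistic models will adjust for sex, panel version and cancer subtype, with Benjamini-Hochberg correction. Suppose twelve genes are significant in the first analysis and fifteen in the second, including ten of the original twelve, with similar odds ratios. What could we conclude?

The obvious reading is that the associations largely persist when copy number alterations are included. Losing two genes and gaining five would undermine that if their effects changed sharply, but similar odds ratios point to modest movement across the significance threshold, helped by additional altered tumours. The analyses share patients and mutations, so their agreement shows robustness to the scoring rule without being independent replication.

The straightforward reading holds, and you could write: “After adjustment for sex, panel version and cancer subtype, mutations in twelve genes were associated with peritoneal metastasis. Including copy number alterations gave similar effect estimates, with ten of these genes remaining significant and five more reaching significance.”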